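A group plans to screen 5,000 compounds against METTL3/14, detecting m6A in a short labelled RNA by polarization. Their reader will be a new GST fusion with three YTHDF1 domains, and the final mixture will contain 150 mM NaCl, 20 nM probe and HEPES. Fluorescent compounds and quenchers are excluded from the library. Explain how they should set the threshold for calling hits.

Model answer: Optical interference, the usual screening worry, is largely dealt with by the library's exclusions. Any threshold, though, assumes that a detector built from repeated units can tell product from substrate. Repetition can favour attachment to features common to both, probably their charge, at the expense of selectivity.

Here unmodified RNA might bind nearly as well as methylated RNA. Inhibited wells would then resemble active ones, and real inhibitors would be missed at any sensible cutoff.

Tandem GST-MBD1 gives grounds for suspicion. It can lack methylation preference at 150 mM NaCl while distinguishing fully methylated from hemimethylated DNA at 400 mM with 1.5 µM protein. That is not every laboratory's experience, and the new reader needs its own test. Even the starting conditions for ordinary GST-YTHDF1, 250 mM NaCl and 0.75 µM protein, may not carry over.

The group should titrate both RNAs to several micromolar reader, from 150 to at least 400 mM NaCl. They should choose well-separated dissociation constants and use reader near their geometric mean. Reactions should run without NaCl, followed by an equal volume of double-strength reader and salt. Once active and enzyme-free controls separate cleanly, they can call hits at three standard deviations below the active mean.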